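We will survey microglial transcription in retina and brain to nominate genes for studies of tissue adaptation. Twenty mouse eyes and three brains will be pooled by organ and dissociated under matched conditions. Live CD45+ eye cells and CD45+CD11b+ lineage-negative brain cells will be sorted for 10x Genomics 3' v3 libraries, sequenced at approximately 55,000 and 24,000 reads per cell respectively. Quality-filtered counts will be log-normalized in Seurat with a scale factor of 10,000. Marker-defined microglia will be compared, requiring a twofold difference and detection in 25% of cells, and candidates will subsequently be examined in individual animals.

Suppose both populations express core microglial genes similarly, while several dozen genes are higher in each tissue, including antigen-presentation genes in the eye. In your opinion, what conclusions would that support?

The result would support a shared core microglial identity, with several dozen candidate genes for adaptation to each tissue and antigen presentation as a reasonable lead in the eye.

The roughly twofold greater sequencing depth in the eye deserves a thought, since deeper sequencing detects weak transcripts in more cells. However, counts are scaled to each cell's total, and extra reads partly resample the same molecules. The twofold and 25% thresholds further limit the influence of sparse genes. Any remaining bias would mainly favour the eye across weak transcripts generally, so it would not readily produce dozens of genes higher in the shallower brain library or single out one functional programme. Depth may move a few borderline genes, but it is unlikely to alter the overall picture. Similar core gene expression also suggests that the two sorts yielded comparable microglia.

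With one pool per organ, these are nominations, which is what the survey set out to provide. The planned work in individual animals is the right next step for establishing which differences are consistent.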